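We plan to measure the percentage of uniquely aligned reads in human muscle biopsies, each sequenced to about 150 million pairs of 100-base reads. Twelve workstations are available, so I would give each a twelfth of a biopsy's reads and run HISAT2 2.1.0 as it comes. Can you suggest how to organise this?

A read earns the label "unique" when HISAT2 reports just one placement for it, and sharing a biopsy among processes gives that label to some reads that would otherwise have several. With twelfths, you get 1–2% more unique reads and lose up to roughly one in ten secondary alignments. The overall alignment rate stays nearly flat, so it won't warn you, and the gain should not be taken for improved accuracy.

Since uniqueness is your measurement, assign complete biopsies to the workstations and align each in a single process, twelve biopsies at a time.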